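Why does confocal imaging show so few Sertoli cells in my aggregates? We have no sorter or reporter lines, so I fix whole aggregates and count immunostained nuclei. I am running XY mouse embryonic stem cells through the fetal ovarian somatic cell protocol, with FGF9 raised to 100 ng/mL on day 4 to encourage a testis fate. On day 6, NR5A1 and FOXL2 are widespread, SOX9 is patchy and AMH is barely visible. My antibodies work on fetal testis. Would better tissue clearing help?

Your microscope is probably reporting correctly. XY cells take the ovarian route in this protocol, and extra FGF9 does not substitute for inhibiting WNT. The remedy is the same whether you image or sort.

Feed on day 4 with 20 μM IWR1, return FGF9 to 2 ng/mL and leave BMP4 at 20 ng/mL. That really is 20 μM, ten times the dose you may know from other protocols. Resist removing BMP4 on the strength of its ovarian role in embryos, because functional Sertoli-like cells develop with it there. Keep the initial CHIR99021 for Nr5a1 induction, and aim for 10% KnockOut Serum Replacement.

Fix around day 8, as differentiation is unfinished on day 6. Count cells with strong NR5A1 and SOX9 plus cytoplasmic AMH, and stain for PAX8 too. Your present SOX9 patches could be PAX8-positive supporting-like cells, which appear even in XX cultures.

Image aggregates grown without IWR1 at identical settings. Treatment should increase AMH and reduce FOXL2. Staining supports identity, but showing function takes a tubule transplantation assay.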